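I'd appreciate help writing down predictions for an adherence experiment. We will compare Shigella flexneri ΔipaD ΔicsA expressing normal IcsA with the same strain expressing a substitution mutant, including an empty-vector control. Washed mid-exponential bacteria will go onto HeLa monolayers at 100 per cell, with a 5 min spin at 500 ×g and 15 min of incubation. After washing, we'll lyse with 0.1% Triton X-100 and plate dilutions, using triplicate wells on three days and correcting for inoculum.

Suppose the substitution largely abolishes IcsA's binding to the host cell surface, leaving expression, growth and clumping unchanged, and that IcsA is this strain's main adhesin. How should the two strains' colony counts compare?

The substitution mutant should give substantially fewer colonies than the strain with normal IcsA, falling close to the empty-vector level. Expect a several-fold difference as a rough guide, with the exact ratio set by background adherence and any residual binding.

The spin does force bacteria onto the cells, but it could hide the defect only if that contact let them withstand washing without IcsA. Five minutes at 500 ×g mainly brings them to the monolayer together, and staying there through the washes still requires adhesion. With clumping unchanged, both strains should sediment alike, and any extra nonspecific sticking will appear in the empty-vector wells too.

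The ΔipaD background prevents efficient invasion, so the colonies will essentially represent surface-bound bacteria. Equal growth and the short incubation leave little room for multiplication to affect the comparison.

Express recovered colonies as a percentage of inoculum, average each day's wells, and compare the three daily values. Your prediction is normal IcsA highest, with the mutant at or slightly above empty vector.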